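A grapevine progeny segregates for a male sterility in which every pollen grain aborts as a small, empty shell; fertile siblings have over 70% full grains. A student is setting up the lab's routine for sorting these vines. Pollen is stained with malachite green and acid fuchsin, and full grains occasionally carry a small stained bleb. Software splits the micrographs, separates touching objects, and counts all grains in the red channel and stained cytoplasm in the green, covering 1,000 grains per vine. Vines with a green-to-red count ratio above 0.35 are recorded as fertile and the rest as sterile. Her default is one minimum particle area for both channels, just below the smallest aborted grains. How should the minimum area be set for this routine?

I need the red count to include aborted shells, so its minimum area has to sit below the smallest of them. The default does that. The question is whether the same low cutoff causes trouble in green, where the real objects are large and a bleb split from its grain could be counted separately.

Blebs occur on full grains, though, and sterile vines have none, so blebs cannot lift a sterile vine towards 0.35. In a fertile vine, a bleb counted in green alone or in both channels raises the ratio, which leaves the call unchanged. The worst case is a bleb counted only in red. Even if every full grain had one, a vine with 70% full grains would give 70/170, or about 0.41, and still pass. Occasional blebs will do far less.

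Could the shells themselves register in green? Acid fuchsin in the cytoplasm absorbs green light strongly, while walls stained with malachite green transmit much of it and look dark mainly in red. The shells are empty, so they lack what the green count detects, and the separation rests on staining without needing help from size.

Debris and imperfect splitting could add or lose some objects. But a sterile vine would need about 350 false green objects per 1,000 grains to pass, and a fertile one would need to lose half its green count or double its red count. That would be gross failure of the preparation, well beyond ordinary counting noise.

A separate, larger green minimum might improve an exact viability percentage, but I am only sorting vines expected near zero from vines expected above 0.7. It would add tuning without changing a call. I would keep her default of one minimum area for both channels, just below the smallest aborted grains.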